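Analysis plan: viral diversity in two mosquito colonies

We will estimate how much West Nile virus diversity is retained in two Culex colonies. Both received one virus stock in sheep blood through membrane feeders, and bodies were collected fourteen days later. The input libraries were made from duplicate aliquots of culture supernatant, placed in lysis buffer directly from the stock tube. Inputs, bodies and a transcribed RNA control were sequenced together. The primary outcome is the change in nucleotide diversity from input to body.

The input libraries will serve as the baseline without any substitution-specific correction. Such a correction can be needed when baseline RNA is extracted from the bloodmeal itself, because some batches contain excess rare G>U calls, tentatively attributed to oxidation in blood. Here the sequenced input came straight from the stock tube and had no contact with blood. The bodies were collected long after the meal was digested. We will therefore follow the standard analysis.

1. We will reduce all libraries to matched depth and retain positions adequately covered in every sample.
2. We will call variants separately in each library, keeping low-frequency calls of all types that exceed the background estimated from the RNA control.
3. We will compute per-site diversity as approximately 1 − Σp², where p denotes each allele's frequency, and average it across retained positions.
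4. We will subtract the mean input value from each body's value and report each colony's mean change with a confidence interval, treating individual mosquitoes as the replicates.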